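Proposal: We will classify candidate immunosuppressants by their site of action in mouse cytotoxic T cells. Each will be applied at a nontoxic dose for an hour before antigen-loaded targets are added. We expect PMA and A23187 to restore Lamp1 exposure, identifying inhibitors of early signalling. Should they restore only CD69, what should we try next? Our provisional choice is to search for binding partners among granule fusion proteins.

Review: The fallback assumes that a rescue test demands only the function under examination. When it demands more, functional components fail it too. A weak phosphate transporter can fail to rescue yeast growth, probably because it must supply everything the cell needs, and easing that demand can reveal it.

Your rescue demands a productive grip on the target as well as working granules. An adhesion inhibitor would thus be filed as a fusion inhibitor, and its real binding partner overlooked.

Try separating those demands first. PMA and ionophore can switch on CD69 while leaving much of secretion reliant on integrins. Since laboratories report differing results, check this by including 10 µg/mL LFA-1-blocking antibody as a reference inhibitor, with an isotype control.

Retest each compound with the two stimulants, both with and without targets. Reduced Lamp1 without targets suggests a secretory effect, provided that vehicle-treated cells respond clearly above background. Loss of only the target-dependent portion suggests a contact effect. Send those compounds to conjugation, ICAM-1 adhesion and tension-probe assays, and reserve the fusion search for compounds that spare contact.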